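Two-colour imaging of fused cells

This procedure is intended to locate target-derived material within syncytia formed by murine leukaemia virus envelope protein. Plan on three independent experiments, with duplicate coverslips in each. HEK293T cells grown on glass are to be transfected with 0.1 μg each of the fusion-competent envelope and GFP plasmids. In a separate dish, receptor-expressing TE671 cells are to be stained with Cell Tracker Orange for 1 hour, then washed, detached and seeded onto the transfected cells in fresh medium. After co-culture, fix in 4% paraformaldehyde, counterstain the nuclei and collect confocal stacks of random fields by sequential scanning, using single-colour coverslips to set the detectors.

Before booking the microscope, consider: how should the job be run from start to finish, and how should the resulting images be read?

I start with where the labels can go. GFP is soluble, and Cell Tracker Orange becomes attached to intracellular thiols, so fusion should mix both through a shared cytoplasm.

Could orange reach green cells without fusion? Free dye would have to carry over in quantity to mimic that mixing, which is unlikely after washing, detachment and fresh medium. Engulfed debris could give occasional dots, but would not fill a multinucleated cell with orange. Unfused green cells provide an internal comparison, and I would include a GFP-only co-culture to measure that background if I wanted to count dots.

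I would transfect the HEK293T cells about a day ahead, stain the TE671 cells for the hour, allow roughly 30 minutes in dye-free medium, then wash, detach and seed them. Once syncytia appear, probably within several hours to overnight, I would fix for about 15 minutes and counterstain with DAPI. I would set the detectors with the single-colour coverslips and collect sequential stacks of random fields at fixed, unsaturated settings across all three experiments.

The plan should work. I would read green-only cells as unfused transfectants, orange-only cells as unfused targets, and continuous multinucleated cytoplasm containing both colours as fusion. Orange dots count as internal target-derived material when orthogonal views place them inside the green volume. That establishes their location and source, although fixed images alone cannot show how they entered.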